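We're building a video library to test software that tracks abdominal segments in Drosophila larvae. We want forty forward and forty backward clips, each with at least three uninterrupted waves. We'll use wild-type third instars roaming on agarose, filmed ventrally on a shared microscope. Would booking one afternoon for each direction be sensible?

Your schedule gives equal time to classes that are far from equally available. Filling a quota takes as long as the scarcest class demands, and a minimum duration makes a short-lived event scarcer still.

Forward clips will come quickly. Backward crawling takes up under 1% of larval time and rarely reaches three waves, so that afternoon would probably end with an almost empty folder.

Plan the backward session around tied larvae. One filament of dental floss, knotted around the thorax and left on, gives bouts of 3–10 backward waves, although the reason isn't understood. It rules out thoracic measurements, but suits your abdominal tracker. Book a practice session to learn to indent the body without cutting it, allowing each animal 30 seconds to settle and 1–2 minutes of filming. Count the straight, usable clips per hour, book the remaining time from that rate, and label the clips as constriction-induced.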